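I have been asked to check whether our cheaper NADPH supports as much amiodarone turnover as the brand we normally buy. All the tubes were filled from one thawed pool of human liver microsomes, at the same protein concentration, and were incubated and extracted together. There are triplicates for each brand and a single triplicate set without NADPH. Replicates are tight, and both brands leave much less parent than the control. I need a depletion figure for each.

Can one control serve both? I would worry if the arms contained different microsome preparations, since a hydrophobic drug's background loss can differ enough between them to pass for turnover. Here every tube came from one pool. Leaving out either brand of NADPH gives the same mixture, so this control already matches both arms.

I will go ahead with the usual calculation for each brand: 100 × (control parent − parent with NADPH) / starting parent. Then I will compare the two depletion figures, taking their replicate spread into account.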